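When can a signal be assigned to a single source? Consider free cysteine, often measured by capping it with N-ethylmaleimide. Capping also pulls cysteine out of a reversible complex with pyruvate. The product thus represents both pools, and can conceal a real fall in the free one.

Or consider engineered plant sugar chains, where adding fucose prevents a probe from recognising the terminal sugar. Chains missing that sugar also escape recognition, so lost binding overstates the desired modification. Each assay merges two histories into one observation.

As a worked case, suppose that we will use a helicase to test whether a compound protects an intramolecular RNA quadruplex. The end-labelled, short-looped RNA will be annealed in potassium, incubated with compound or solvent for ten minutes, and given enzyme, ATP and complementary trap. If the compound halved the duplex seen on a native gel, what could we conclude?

Duplex also has two possible histories. It can arise from the intramolecular fold or from coexisting intermolecular quadruplexes, the counterpart of complexed cysteine or incomplete sugar chains. The solvent reaction may therefore overstate intramolecular unfolding, even by its whole signal. The compound might merely slow the dismantling of intermolecular material, and be credited with protecting a fold that never opened. So far, we could conclude only that less RNA was trapped.

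To go further, quantify the intramolecular (M), duplex (D) and intermolecular (H) bands in every lane. Calculate m = M/(M + D + H), and the other fractions likewise. Obtain unfolding as 1 − m(t)/m(0), giving each treatment its own time zero and trap-only control. Protection is a candidate explanation only if the helicase lowers m in solvent and lowers it less with compound.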